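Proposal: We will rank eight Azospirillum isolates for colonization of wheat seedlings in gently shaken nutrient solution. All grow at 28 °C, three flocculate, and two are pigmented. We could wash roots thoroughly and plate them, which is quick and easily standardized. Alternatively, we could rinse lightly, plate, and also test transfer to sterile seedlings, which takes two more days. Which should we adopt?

Review: Your cleanup may act unequally on the candidates. Whenever recovery depends on what sticks to what, the retained sample can misrepresent the original. Peptides filtered from wound fluid in urea alone look less diverse than they are, probably because some remain bound to large proteins or the filter.

Here the vulnerable material is aggregated growth, so washing could push your three flocculators down the ranking. Floc-forming Bacillus can lose most of a thick root biofilm during handling. For Azospirillum this is a suspicion, which imaging should settle.

Take the second option. Use two slow dips, adding none to remove clumps, and photograph spare roots before and after. Alongside direct counts, pair six colonized seedlings per isolate with sterile ones in fresh medium, and plate the new roots after 48 hours. If little comes off, direct counts may suffice. If much does and the rankings differ, favour the transfer result.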